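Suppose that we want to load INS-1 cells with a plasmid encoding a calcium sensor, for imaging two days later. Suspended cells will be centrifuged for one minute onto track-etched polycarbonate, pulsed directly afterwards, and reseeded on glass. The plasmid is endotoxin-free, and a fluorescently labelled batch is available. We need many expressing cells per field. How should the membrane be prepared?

Autofluorescence from the membrane is the obvious worry, but it cannot interfere when imaging takes place on glass. More important is that the method relies on a tight junction between surfaces that have only just met. Mechanical placement does not guarantee such a junction, and over short intervals its quality may be set by their affinity for each other.

In this case, cells that adhere slowly probably leave gaps around the pores during pulsing. The fields would be mostly dark, and a sound sensor might be rejected for poor expression.

The surface must therefore be chosen even though the cells are centrifuged. Bare, PVP-coated and apparently even fibronectin-coated polycarbonate transfer little plasmid to newly deposited INS-1 cells. Alumina is known to work dramatically better, probably by promoting an early seal. Take membranes with 200 nm pores and about 0.6% porosity, and coat them with about 12 nm of alumina by atomic layer deposition at 90 °C. Spin at 200g, and confirm uptake with the labelled batch immediately after pulsing.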